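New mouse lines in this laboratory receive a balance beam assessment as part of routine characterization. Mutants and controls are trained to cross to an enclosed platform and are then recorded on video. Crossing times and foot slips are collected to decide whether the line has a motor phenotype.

1. Test several diameters, because deficits may show only on intermediate beams or only on the narrowest.
2. Before interpreting times, blindly mark each trial as walk (stepping on top, belly clear), crawl (dragging or clasping) or fail (fall, jump, rescue). Impaired mice can sometimes crawl at walking speed.
3. Compare groups at every diameter on each mouse's walks divided by all attempts, then on times and slips by style. Equal times alone cannot establish normal coordination.
4. Time crawls against walks on one beam in your line, since experience differs between laboratories.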